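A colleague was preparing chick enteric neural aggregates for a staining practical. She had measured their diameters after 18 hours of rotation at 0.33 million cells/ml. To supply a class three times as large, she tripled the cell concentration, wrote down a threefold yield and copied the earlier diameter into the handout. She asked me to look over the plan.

Most people would scale up this way, trusting self-limiting growth to preserve size. However, quail enteric aggregates become smaller above roughly 0.5 million cells/ml, so the same cells make more of them. Her handout may overstate diameter, and her yield may well exceed threefold. She should pilot both concentrations, including small clusters, and estimate the yield ratio as 3 × mean(old diameter³)/mean(new diameter³), assuming equal volume, packing and incorporation. The evidence is thin and needs checking in chick. To preserve size, she should run three cultures at the original concentration.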